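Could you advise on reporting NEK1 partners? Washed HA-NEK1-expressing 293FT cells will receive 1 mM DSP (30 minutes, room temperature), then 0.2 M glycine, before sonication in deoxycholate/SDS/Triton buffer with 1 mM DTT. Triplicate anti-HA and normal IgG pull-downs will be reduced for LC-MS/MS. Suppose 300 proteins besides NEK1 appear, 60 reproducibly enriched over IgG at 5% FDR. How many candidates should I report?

Report the 60 reproducibly enriched proteins as candidate NEK1 partners. The other 240 have not been distinguished from background binding to beads and antibody, and belong in the supplementary identification table.

With crosslinking before an anti-HA pull-down, it is reasonable to ask whether the antibody can still reach its tag. DSP reacts mainly with lysine side chains and free amino termini, and the HA epitope, YPYDVPDYA, contains no lysine. Some tags could be buried in crosslinked complexes, but this would reduce recovery and would not create enrichment over IgG. More directly, you recovered NEK1 along with 60 proteins enriched across triplicates, so capture evidently worked well enough. Masking gives you no reason to discount that list.

Give each candidate's fold enrichment, peptide count and adjusted significance, and state the 5% FDR, which implies that roughly three of the 60 may be statistical false positives. Describe them as candidate NEK1-associated proteins, since co-purification includes both direct binders and other members of the same complexes.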